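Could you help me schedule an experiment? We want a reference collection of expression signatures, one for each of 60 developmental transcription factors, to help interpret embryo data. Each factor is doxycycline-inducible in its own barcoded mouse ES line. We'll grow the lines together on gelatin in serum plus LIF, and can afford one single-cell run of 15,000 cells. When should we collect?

You are setting off a process and looking at it only once. Whenever something removes the responding material in the meantime, a late look understates whatever responded early. Brain imagers meet this after injecting a trace of manganese into mouse cortex: some distant targets brighten within hours and fade by the next day, probably because clearance overtakes a shrinking supply.

In your dish, the things that disappear are the responding cells themselves. Your medium favours undifferentiated cells, which go on multiplying around any that leave that state. A late collection would therefore describe the mild factors well and leave thin, noisy entries for the most powerful ones.

Collect about 24 hours after adding doxycycline. LIF makes a longer wait seem necessary, but potent factors are known to reshape the transcriptome within 12–24 hours in this medium. Their cells then divide more slowly and die more often, so even three days selectively loses them. Beforehand, induce a few strong and weak factors separately, and follow markers, cell counts and death at 12, 24, 48 and 72 hours. In the collection itself, label the signatures as incipient programs, and give the cell count beside each.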